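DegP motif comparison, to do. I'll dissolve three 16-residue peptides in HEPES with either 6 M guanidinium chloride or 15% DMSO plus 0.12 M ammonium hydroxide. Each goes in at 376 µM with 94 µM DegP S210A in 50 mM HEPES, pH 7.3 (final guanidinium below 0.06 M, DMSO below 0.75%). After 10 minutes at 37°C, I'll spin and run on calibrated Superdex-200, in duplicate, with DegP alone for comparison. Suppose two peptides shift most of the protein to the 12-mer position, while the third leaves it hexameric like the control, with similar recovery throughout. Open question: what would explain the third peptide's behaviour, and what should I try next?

Could carryover from the stocks be blocking assembly? Guanidinium below 60 mM is far short of the molar levels usually needed to unfold proteins, and under 0.75% DMSO is mild. The DMSO stock is diluted at least 20-fold, leaving at most about 6 mM ammonia, which 50 mM HEPES will hold to a rise of roughly 0.2 pH units. The third sample also keeps intact hexamers with normal recovery, and the other two assemble despite their own carryover. The solvents are not a credible explanation.

That points to the peptide. DegP assembly is favoured when a substrate engages both the protease site, through a cleavage-site motif, and PDZ1, through a hydrophobic C-terminus. Sixteen residues can provide both contacts if their sequence and spacing are suitable. At 376 µM, a fourfold excess over DegP, a peptide that bound well and promoted assembly should give a clear shift, as two of these do.

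The third peptide most likely lacks an effective version of one motif, or spaces the two badly, so it binds too weakly or in a way that fails to stabilise 12-mers. Next I'll align the three sequences, give the third peptide the C-terminal residues or cleavage-site segment of an active one, make the reciprocal swaps, and repeat the column runs. A binding titration by fluorescence anisotropy will then separate weak binding from binding without assembly.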